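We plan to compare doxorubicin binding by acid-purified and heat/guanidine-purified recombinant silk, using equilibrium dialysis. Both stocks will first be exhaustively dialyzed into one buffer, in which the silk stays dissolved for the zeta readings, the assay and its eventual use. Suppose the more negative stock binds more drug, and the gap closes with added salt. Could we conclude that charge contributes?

Leftover guanidinium could compete with a cationic drug, but your exhaustive dialysis deals with that. What makes me pause is the use of a solution property to explain binding by differently processed materials. This can mislead when an assembly step comes between the two measurements, probably because packing changes which groups are exposed. Salted out into spheres, the less negative, acid-purified silk can become the more negative material and load more doxorubicin.

Your silk, however, remains dissolved throughout. The material whose charge you measure is the material that meets the drug, in the same buffer, so assembly has no opportunity to reverse the ranking.

Read the result in the ordinary way. Greater binding by the more negative protein, with a gap that salt screens away, supports an electrostatic contribution. Report that conclusion for the soluble silk, and run the experiment as planned.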